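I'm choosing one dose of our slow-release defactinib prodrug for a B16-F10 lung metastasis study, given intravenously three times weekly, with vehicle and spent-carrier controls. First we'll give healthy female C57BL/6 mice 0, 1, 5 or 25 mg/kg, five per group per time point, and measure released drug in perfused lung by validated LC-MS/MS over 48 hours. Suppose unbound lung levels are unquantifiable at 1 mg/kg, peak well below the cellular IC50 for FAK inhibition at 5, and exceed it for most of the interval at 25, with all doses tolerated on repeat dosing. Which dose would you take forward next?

The dose has to keep enough free defactinib in the lung for a negative efficacy result to mean something. On your figures, 1 and 5 mg/kg do not, unless the measurements understate what tumour cells would see. Established metastases may have leakier vessels and retain more carrier than healthy lung, but newly seeded B16-F10 cells sit in nearly normal tissue. Healthy mice of the same strain are therefore a reasonable guide, and I would not count on tumour accumulation to rescue a dose that peaks well below the IC50.

The opposite error would be overstating exposure at 25 mg/kg, through drug left in blood or liberated from the prodrug during sample handling. Perfusion deals with the first, and a validated assay for released drug should cover the second. You are also comparing unbound concentrations with a cellular potency, which is the relevant comparison. Dosing three times weekly leaves one 72-hour gap, so inhibition may lapse over the weekend, but any lower dose would only lengthen that lapse.

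The treatment can also act beyond tumour FAK. Defactinib inhibits the related kinase PYK2 and will reach host immune and endothelial cells, while an intravenous carrier could itself alter lung macrophages or tumour cell lodging. Your spent-carrier group addresses the carrier's contribution. The drug's wider actions bear on how you describe the mechanism, but they are part of the treatment being tested and do not favour an inadequate exposure. Repeat dosing was tolerated, so toxicity gives no reason to retreat either.

I would take 25 mg/kg forward on the planned schedule, with the controls you already have. An intermediate dose would give up coverage to solve a tolerability problem you have not seen, and a higher one would be untested. I am confident that this is the right choice from these data, though whether it reduces metastatic burden remains for the study to show.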